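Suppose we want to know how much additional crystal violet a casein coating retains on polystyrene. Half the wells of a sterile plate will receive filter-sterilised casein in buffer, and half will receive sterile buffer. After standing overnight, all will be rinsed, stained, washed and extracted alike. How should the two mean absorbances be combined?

Subtract the buffer mean from the casein mean. Buffer wells read B, the contribution of solvent, plate and dye on uncoated plastic. Coated wells read B + C, where C is the net change due to coating. Their difference is therefore C.

Such reasoning breaks down in biofilm assays when a sterile protein well outstains its matching culture, since it cannot then be that culture's background. Here neither group contains cells, and coating is the only difference between them. Report C = mean A(casein) − mean A(buffer), with its confidence interval.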